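# Simplifying a natural lipid mixture without over-ordering the bilayer

When you reduce E. coli polar lipids to three species with the dominant native chains in CHARMM36, expect a modestly over-ordered bilayer, especially near 277 K. With 18:1 Δ11 as the only unsaturated chain, it should not gel, but should have a smaller area per lipid and be about 0.05 nm thicker than the full simulated mixture. This expectation rests on a single run per temperature.

A double bond or cyclopropane at position 11 packs chains more tightly than one at position 9, so non-native oleoyl (18:1 Δ9) brings area, thickness and order close to the full mixture's. Lost chain variety may explain the original excess order, but this has not been shown. Average chain makeup could matter instead, in which case restoring native 16:1 Δ9 might also work.

Saturation is a separate trap. Putting palmitoyl (16:0) at every sn-1 position forces 50% saturated chains, enough to gel part of this phosphatidylethanolamine-rich bilayer at 277 K, even with Δ9. The effect at warmer temperatures is not established. To match the extract from cells grown at 37 °C, aim for about 37% saturated, 38% unsaturated and 25% cyclopropanated chains, even if one lipid then has no saturated chain. Each class's fraction is Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is a lipid's mole fraction, nᵢ its chains in that class and Nᵢ its total chains (four for cardiolipin).

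This guidance covers symmetric, protein-free bilayers at 277–320 K. It is not established for other extracts, other atomistic force fields or real membranes.

Choose the mixture by what you need:

- **For structure with three lipids in CHARMM36,** use 72% POPE (16:0/18:1 Δ9), 23% phosphatidylglycerol with two cyclopropanated cy17:0 cis-9,10 chains, and 5% cardiolipin with one cy17:0, two palmitoyl and one oleoyl chain. This gives 39% saturated, 37% unsaturated and 24% cyclopropanated chains. Expect it to remain slightly too thick in the cold.
- **For compressibility, or structure and transport together, in CHARMM36,** use the full fourteen-lipid mixture. The Δ9 swap does not restore compressibility, and you should expect it to worsen the overestimated activation energy of water permeation.
- **In Martini 3,** the native reduction is also slightly too thick, but do not carry the swap over automatically. It overshoots, leaving the bilayer larger in area, thinner and less ordered than the full mixture.

Results differ between labs, so check your system. Compare area, thickness and tail order in replicate full and saturation-matched, reduced native mixtures at your coldest working temperature. If they agree, keep native chains. If reduction over-orders, try Δ9 and keep it if your required properties match. Otherwise, or if you cannot check, use the full mixture.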